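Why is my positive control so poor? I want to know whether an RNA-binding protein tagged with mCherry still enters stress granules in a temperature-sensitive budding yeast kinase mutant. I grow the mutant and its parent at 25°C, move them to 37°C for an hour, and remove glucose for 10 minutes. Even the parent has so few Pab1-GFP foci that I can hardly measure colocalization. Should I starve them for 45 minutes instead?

Cut the heating first. An hour at 37°C can itself suppress the granules that glucose withdrawal induces. Starving for longer is a poor fix, because granules appear within about 10 minutes and may be dissolving by 30.

Resuspend mid-log cells in glucose medium already at 37°C and give them just 10 minutes. Wash into equally warm glucose-free medium, wait another 10, and image at once. For both strains, include glucose-washed controls and samples left at 25°C.

These timings rest on limited evidence from rich medium, so first try your parent with holds of 0, 10, 20, 30 and 60 minutes. Subtract the percentage of fed cells with foci from the starved percentage, and accept only a hold that keeps this difference near its unheated value. If granules remain scarce, go shorter or cooler. Then measure colocalization.

Should recruitment look normal in the mutant, the kinase may still be working. Try an hour at a semi-permissive 33°C, and confirm loss of activity before calling the kinase dispensable.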